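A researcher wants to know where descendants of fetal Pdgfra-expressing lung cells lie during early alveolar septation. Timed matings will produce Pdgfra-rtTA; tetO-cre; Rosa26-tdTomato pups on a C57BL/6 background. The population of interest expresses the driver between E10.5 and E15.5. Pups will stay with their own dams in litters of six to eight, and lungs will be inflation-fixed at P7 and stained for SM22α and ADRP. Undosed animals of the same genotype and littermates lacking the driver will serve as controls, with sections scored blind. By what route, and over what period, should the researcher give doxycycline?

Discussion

Labelling is permanent once Cre acts, so doxycycline has to be present during the fetal window and gone before later cells switch on Pdgfra. That matters because the gene is strongly expressed in postnatal septal myofibroblasts, which could otherwise be mistaken for descendants of the fetal population.

Doxycycline crosses the placenta, so the dam is the route. Eating about 4 g daily of chow containing 625 mg/kg, she receives 2.5 mg, or roughly 80 to 100 mg per kilogram, an ordinary inducing dose. Medicated water is bitter and can reduce drinking, while repeated injections add stress during pregnancy. Drug uptake, Cre production and recombination together take around half a day to a day, which argues for starting a day early.

The most serious possibility is carryover into milk, since the pups remain with their treated mothers. The circulating half-life in mice is a few hours, and withdrawal at E15.5 leaves about 84 hours before birth near E19. Even at six hours per half-life, that is fourteen halvings, or more than a ten-thousandfold fall. Fetal tissues clear more slowly and mineralizing bone retains some drug, but even a twelve-hour half-life gives more than a hundredfold fall. Appreciable induction through nursing is therefore unlikely, and fostering would add pup losses for little benefit. Residual drug and Cre will probably extend labelling by about a day, which still ends well before septation begins around P4.

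Dilution of the label by growth is no obstacle, because every daughter cell inherits the recombined locus and makes fresh tdTomato. Recombination without drug is already measured by the undosed animals of the same genotype.

The researcher should feed the pregnant dams 625 mg/kg doxycycline chow from E9.5 to E15.5, counting noon on the plug day as E0.5, and give none afterwards. At withdrawal, move them to clean cages so that leftover crumbs cannot prolong exposure. I am fairly confident that red cells at P7 will then represent the fetal lineage.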